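Pink colonies of Deinococcus can grow from soil that has been heavily irradiated. Once the soil is rewetted, a few survivors may multiply, and anyone counting colonies will credit them to the strain that was deliberately added. Incubating and plating uninoculated soil exposes the mistake.

The idea to remember is that a treatment can remove most of an activity and still leave enough to matter in favourable conditions. Try it on this problem.

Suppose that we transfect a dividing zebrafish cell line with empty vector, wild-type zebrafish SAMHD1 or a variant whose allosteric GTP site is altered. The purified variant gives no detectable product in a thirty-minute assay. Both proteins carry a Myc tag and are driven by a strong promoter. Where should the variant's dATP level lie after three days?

Here too, something judged dead in one setting is placed in a more generous one.

| Soil | Cells |
|---|---|
| Irradiation | Allosteric mutation |
| Rare survivors | Possible residual hydrolysis |
| Moisture, nutrients and time | Abundant protein, GTP and time |
| Colonies where none were expected | Depletion where none was expected |

Predicting a match with empty vector could thus overestimate the remaining dATP. The cases share only a logic, because enzymes don't multiply, and what might sustain the variant is unproven.

For human SAMHD1, the allosteric mutant D137A can lower cellular dNTPs despite appearing inactive when purified, though less than wild type does. Evidence across laboratories is mixed and may not extend to fish. Tentatively expect an intermediate level, without naming its height. To check, include a catalytic-site mutant corresponding to human D207N, expressed equally. Verify that it sits near empty vector, and use it as the zero against which to judge the variant.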